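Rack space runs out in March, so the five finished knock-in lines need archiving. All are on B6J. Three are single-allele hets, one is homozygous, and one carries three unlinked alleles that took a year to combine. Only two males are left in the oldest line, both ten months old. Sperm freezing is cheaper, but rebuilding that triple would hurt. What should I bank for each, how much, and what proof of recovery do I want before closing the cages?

Freeze sperm from all five, and bank embryos as well for the triple.

1. Do the oldest line now. Ten-month-old males are usually still usable, but pair both with young females first for backup litters. Freeze them separately, keeping the second until the first passes recovery.
2. For each het line, bank 15 to 20 straws from two or three regenotyped males, ideally three to six months old.
3. Bank the same for the homozygote. Recovery on B6J gives all hets, so add about 150 homozygous embryos only if one extra generation would hurt.
4. For the triple, freeze 200 to 300 two-cell embryos from parents homozygous at as many loci as possible, and start breeding egg donors now. Adjust for genotype: triple-het sperm on B6J eggs gives one triple carrier in eight, while intercrossing triple hets gives about 42% carrying all three.

Before closing each line, I'd want thawed material to produce live, correctly genotyped pups. For sperm, that means IVF and transfer, since motility alone proves little. Ask for MBCD and glutathione in the IVF, because frozen B6J sperm otherwise fertilizes poorly. For embryos, thaw 20 to 30 and look for at least 80% survival before transfer.

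Finish freezing by December to allow a repeat, and split stocks between two sites, with genotyping protocols and control tissue.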